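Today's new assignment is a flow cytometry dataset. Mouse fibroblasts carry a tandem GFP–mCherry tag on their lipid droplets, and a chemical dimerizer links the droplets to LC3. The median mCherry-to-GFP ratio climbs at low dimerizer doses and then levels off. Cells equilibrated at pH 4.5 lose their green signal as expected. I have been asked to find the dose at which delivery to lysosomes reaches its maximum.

That plateau might reflect failing detection. Lipid-filled lysosomes can lose acidity and leave GFP shining, especially at high doses, which imposed pH 4.5 would never expose. I'll image sister wells at every dose with a lipid dye and spectrally distinct LAMP1, count fully enclosed droplets in z-stacks, and determine what fraction show quenching. If that fraction drops with dose, enclosure becomes my readout. I'll also test for exocytosis through surface LAMP1 and triglyceride in serum-free supernatant, because cytometry misses expelled cargo. The evidence comes mostly from other engineered cells, so mine need checking.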